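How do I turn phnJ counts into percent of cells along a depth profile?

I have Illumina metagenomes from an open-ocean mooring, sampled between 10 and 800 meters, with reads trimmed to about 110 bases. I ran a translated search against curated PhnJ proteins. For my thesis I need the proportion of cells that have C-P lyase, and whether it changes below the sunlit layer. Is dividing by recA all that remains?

Genomes with C-P lyase nearly always carry phnI, phnJ and phnM together, so honest counts of the three should give the same answer. With phnJ alone you lose that check. It can exceed a partner by an order of magnitude and move the opposite way with depth, even after careful curation.

Search all three individually and compute:

Prevalence = (hits ÷ gene length ÷ mean copies per carrier genome) ÷ mean(hits ÷ length for recA and several other universal single-copy genes).

Multiply by 100 for percent. Take copy numbers from reference genomes, particularly for phnM.

Now ask whether the values coincide at each depth, whether their best hits belong to the same organisms, and whether all three profiles share a direction. A two-to-one vote does not establish a trend.

When they diverge, keep the lineages backed by every subunit and try a stricter identity cutoff. A good correction draws the estimates together. False matches are the likely culprit, though that is unproven, so check the surplus reads against a broad protein database. Let your own data identify the outlier. If it persists, give all three numbers and treat the lower ones with plausible taxonomy as your working estimate.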